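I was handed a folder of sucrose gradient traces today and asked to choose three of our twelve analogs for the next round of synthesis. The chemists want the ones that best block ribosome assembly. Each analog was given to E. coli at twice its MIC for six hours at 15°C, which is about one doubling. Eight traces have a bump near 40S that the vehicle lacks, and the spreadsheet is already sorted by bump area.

Taking the top three rows would assume that every bump is unfinished 50S. I can't assume that, because even vancomycin can put a particle there under these conditions. Lysis is the suspected reason, though it is unproven and I don't know whether our series does the same. If it does, this ranking could steer the chemists toward compounds that simply damage cells.

I need to know which bumps come early. First I'll verify the MICs and doubling time at 15°C. Then I'll repeat the treatments beside vehicle, vancomycin and erythromycin, the last because starving cells of ribosomal proteins can also disturb assembly. I'll add [14C]-uridine with each drug and record counts and A260 at roughly four minutes, 55 minutes and six hours.

At each harvest I'll also read turbidity and measure RNA in the medium. If cells lyse or vancomycin grows a peak, that time point leaves the ranking. Analogs with only a late bump get marked as possible damage.

Next I need to know what the early particles contain. Absolute 16S and 23S amounts will tell me the subunit. Primer extension will give immature/total for each rRNA, which I'll compare with the same vehicle fraction, since over a third of 16S can be unprocessed in a healthy 30S peak. Mass spectrometry against 15N ribosomes will give the proteins. Missing late binders could just mean decay, so I want to see DeaD or RbfA as well.

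Then I'll test whether they mature. I'll remove the drug, add 1000-fold excess cold uridine and follow the label for three hours. A vehicle chase will account for the half hour or so of residual incorporation.

Finally, candidates must spare bulk translation, cell-free translation and ribosomal protein synthesis above the MIC. I'll rank those that pass by their share of early label in verified precursors, even if fewer than three remain.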